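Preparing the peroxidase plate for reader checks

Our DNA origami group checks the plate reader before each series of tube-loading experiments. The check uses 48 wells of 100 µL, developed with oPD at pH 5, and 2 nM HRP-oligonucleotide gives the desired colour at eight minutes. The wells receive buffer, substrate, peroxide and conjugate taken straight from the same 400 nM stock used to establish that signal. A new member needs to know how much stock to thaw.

Most people would start with a simple dilution calculation, and that is correct for this plate.

More care is needed when HRP is held inside origami and the concentration comes from DNA absorbance. Empty structures are then counted, and enclosure may change the rate. Open tubes at pH 5 can be roughly five times less active per mole with oPD, and more so with TMB, while highly loaded closed cages can approach ten times the free turnover with ABTS at pH 7.5. Results vary between labs for untested reasons, so check such preparations against free conjugate in your own assay.

These wells receive the free conjugate itself, from the stock that defined the target. No origami is present, so there is no activity ratio to determine.

1. Calculate the amount as 2 nM × 100 µL × 48 / 1000 = 9.6 pmol. The known working concentration applies directly because the reagent and conditions are unchanged.

2. Prepare enough for 60 wells, or 12 pmol, to cover pipetting losses. This takes 30 µL of the 400 nM stock. No recovery allowance is needed because nothing is being purified.

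3. Dilute the 30 µL to 3 mL in assay buffer. This gives 4 nM, which will be halved when the reaction starts.

4. Make fresh oPD and peroxide at twice their final concentrations in the same buffer. Keep the mixture dark, since oPD gradually colours without enzyme.

5. Dispense 50 µL of diluted conjugate into each of the 48 wells. Put buffer alone into a few additional wells so that you can subtract background.

6. Add 50 µL of substrate mixture to every well at a steady pace, so that development times are comparable.

7. Read at eight minutes and subtract the blanks. If the colour is even and within the usual range, record the check as passed.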